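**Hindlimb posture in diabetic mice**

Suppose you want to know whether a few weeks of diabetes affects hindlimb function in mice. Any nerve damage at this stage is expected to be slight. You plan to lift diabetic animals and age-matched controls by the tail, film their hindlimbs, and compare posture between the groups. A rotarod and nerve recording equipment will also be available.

A verdict of "normal posture" after a 30-second lift could overlook an abnormality that takes minutes to appear. Ten-week-old C57BL/6J mice heterozygous for a mutation that raises the myelin protein L-MPZ have mild neuropathy, yet tend to hold their hindlimbs apart at 1–2 minutes. By 4–5 minutes their angles are narrower than those of wild types, most of which stay spread for six minutes. That timing is not established for diabetes, so check for it as follows.

1. Obtain ethical approval for prolonged suspension, with rules for stopping at distress.
2. Fix the anatomical landmarks and frame selection in advance. Name the late hindlimb angle as the primary outcome.
3. **Film each animal for six continuous minutes.** This matters most, since a short recording cannot capture a late change.
4. Blind to group, measure the angle between the hindlimbs at 1–2 and 4–5 minutes.
5. Compare diabetic and control groups within each window. There is no established cutoff for an individual mouse.
6. Score clasping and the same angle in the first 30 seconds too. The advantage of long over brief testing has not been established by direct comparison, and this shows whether a brief test misses anything in your animals.
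7. Corroborate a late difference with motor nerve conduction and a rotarod test at 20 rpm, using three five-minute trials.

Motor impairment is the likely explanation for late closure in the L-MPZ mice. However, mice also become immobile during long suspensions, and one group might hang more passively. Conduction and rotarod deficits support a motor cause without eliminating that alternative.

If the groups never differ, report a negative posture test that does not exclude neuropathy. If they separate clearly from the start, use a brief test with the measure that separates them. If they separate only later, keep all six minutes.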